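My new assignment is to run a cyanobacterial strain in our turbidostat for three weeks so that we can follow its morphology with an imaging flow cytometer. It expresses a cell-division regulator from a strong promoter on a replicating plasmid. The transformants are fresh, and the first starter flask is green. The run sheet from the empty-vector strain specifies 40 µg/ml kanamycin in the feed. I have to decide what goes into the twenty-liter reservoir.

I should start near 2.7 µg/ml, one fifteenth of the control's dose. Heavy selection probably favors extra plasmid copies, which could raise this regulator to lethal levels. One green starter proves little, because early growth can overstate the lasting dose about fourfold, and continuous dilution amounts to repeated subculturing. This construct's threshold is unknown, so before filling the reservoir I will passage flasks several times at twofold steps from 40 to 1.25 µg/ml. I will use a dose that retains the plasmid and never gives the blue or pink supernatant that marks lysis.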